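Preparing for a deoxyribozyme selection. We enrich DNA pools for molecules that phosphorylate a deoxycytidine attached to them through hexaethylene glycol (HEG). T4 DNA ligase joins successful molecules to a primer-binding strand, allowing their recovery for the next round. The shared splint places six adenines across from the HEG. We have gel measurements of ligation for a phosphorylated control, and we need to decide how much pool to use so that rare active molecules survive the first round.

Six adenines facing HEG are the warning sign. Stacked, they span about 29 Å, while HEG typically reaches 19 Å.

1. Substitute two thymidines, because two bases match that reach. Adding more pool would leave nearly all active molecules uncaptured.
2. If extra length is unavoidable, use thymidines, which apparently loop out where adenines stay rigid. At six bases, expect tens of times more capture.
3. Remeasure the control before sizing the pool, because recovery sets the input and these rules come from one model junction.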